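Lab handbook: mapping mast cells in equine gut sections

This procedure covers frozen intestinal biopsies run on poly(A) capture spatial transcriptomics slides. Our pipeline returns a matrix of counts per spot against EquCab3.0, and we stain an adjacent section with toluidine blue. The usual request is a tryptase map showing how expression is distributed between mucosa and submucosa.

1. Find spots rich in MS4A2, FCER1A, LTC4S, HPGDS and GATA2. These locate mast cells independently of tryptase.
2. Rank genes by fold change against other spots in the same layer, and examine unexpected leaders, especially RET. Tryptase appears to bear that name in some EquCab3.0 annotation, so searching for TPSAB1, TPSB2 or unnamed loci can fail.
3. Align the candidate's protein, taken from the pipeline's reference, with human tryptases. Require close homology, the catalytic histidine, aspartate and serine, and a length near 275 residues, against about 1,100 for true RET. This step matters most, because releases vary and enteric neurons make a RET signal look believable in gut.
4. Map the candidate alongside MS4A2 and FCER1A, since tryptase should follow them. Judge cell abundance from the stained section, because spots mix cells.
5. Once it is verified, caption it "tryptase (annotated as RET)" and amend the mapping before orthologue or pathway work, which would otherwise inherit the error. Record that the evidence is indirect and does not tell TPSAB1 from TPSB2.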